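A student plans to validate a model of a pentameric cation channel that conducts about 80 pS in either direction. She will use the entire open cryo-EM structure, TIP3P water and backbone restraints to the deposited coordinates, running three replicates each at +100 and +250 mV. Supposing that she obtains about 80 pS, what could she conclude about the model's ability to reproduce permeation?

Model answer. She is testing a constrained system in only one direction. Constraints perpetuate any narrowing in the starting geometry, and a narrowing at one end of a pathway may matter much more when it supplies the flow than when it drains it.

Positive voltages drive cations outward, feeding the pore from the cytoplasmic side. Inward current relies instead on extracellular entrances, often chiefly those between subunits. If these are fixed in an overly compact arrangement, outward conductance can match experiment while inward conductance is severalfold too low. She would be approving a model that falsely rectifies.

She could therefore claim outward agreement only, since an open pore may still lie behind constricted entrances. She should first run about four 1 µs relaxations, without voltage or backbone restraints and with the agonist weakly held. After the structure and entrance widths plateau, she should select at least two snapshots that remain open and hydrated, and restrain each to its own coordinates at 5 kcal/mol/Å². Both these and the original model need testing at 0, ±100 and ±250 mV, with each slope compared separately with 80 pS.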